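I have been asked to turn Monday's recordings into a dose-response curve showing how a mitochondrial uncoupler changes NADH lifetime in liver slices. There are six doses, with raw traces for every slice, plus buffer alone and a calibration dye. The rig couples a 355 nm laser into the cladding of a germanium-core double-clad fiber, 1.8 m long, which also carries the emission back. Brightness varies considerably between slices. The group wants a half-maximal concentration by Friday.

A rushed curve could pass off a change in brightness as a change in lifetime. The fiber emits in the NADH band too, and the dimmer the slice, the larger the fiber's share of the trace. No filter will fix that.

Timing should help me, though. With a cladding launch, the fiber's light comes mostly from the input end, rather than its full length. It arrives as a burst about 18 ns ahead of the liver's light, which has to make the round trip. A 10% share would therefore drag a whole-trace centroid nearly 2 ns early.

I will overlay buffer and slice traces, open a gate in the dip before the liver pulse rises, and keep five to seven lifetimes. After baseline subtraction, I will calculate τ = ΣtI(t)/ΣI(t) − t₀, where I is the gated signal and t₀ is the dye's gated centroid minus its known lifetime.

The evidence for this behavior is narrow, so I need to see flat buffer traces inside the gate, and subtract them if a tail remains. Only then will I fit lifetime against dose.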